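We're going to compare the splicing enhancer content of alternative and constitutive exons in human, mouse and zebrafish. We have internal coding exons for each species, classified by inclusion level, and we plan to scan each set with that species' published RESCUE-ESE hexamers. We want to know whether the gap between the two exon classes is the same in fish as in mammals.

Each species here gets its own list, so any difference mixes exon biology with list choice. The zebrafish hexamers are mostly C-rich and A-poor, and favour amino acids avoided near zebrafish boundaries, although those boundaries resemble mammalian ones.

A check follows from how the sequence is used. Enhancers concentrate near exon ends and also encode protein. Amino acids well represented in enhancers should therefore become rarer with distance from the boundary, which can be measured without motifs.

Trim exons to whole codons and halve them. Split leucine, arginine and serine into twofold and fourfold blocks, giving 23 groups. At each end, let T be the Spearman correlation of a group's proportional usage with distance over codons 2 to 34. Count its codons in all hexamer frames, and let S = (observed − expected) / standard deviation, using random sets at genomic codon frequencies. High S should accompany negative T, so agreement means a clearly negative rank correlation.

Keep lists that agree. Scan zebrafish with both its own list and a common set, trying the human list first, and report any species difference that changes with the list as unresolved.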